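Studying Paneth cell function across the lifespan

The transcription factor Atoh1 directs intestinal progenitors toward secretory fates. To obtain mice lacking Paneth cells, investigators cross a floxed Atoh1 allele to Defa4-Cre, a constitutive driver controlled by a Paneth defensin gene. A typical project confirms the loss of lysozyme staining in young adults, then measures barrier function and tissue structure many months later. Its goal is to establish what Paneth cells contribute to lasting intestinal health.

A constitutive Cre model must be validated at the age of use, because it can lose cell type specificity while keeping regional specificity. From roughly six months, expect this cross to show depletion of small intestinal goblet and enteroendocrine cells as well as Paneth cells, with the colon spared. Early lysozyme staining cannot reveal that change. Count cells positive for lysozyme, MUC2, and chromogranin A in experimental animals and age-matched controls, and attribute phenotypes to whatever is actually missing. These counts also check the timing, which rests on limited evidence from inflamed mice.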